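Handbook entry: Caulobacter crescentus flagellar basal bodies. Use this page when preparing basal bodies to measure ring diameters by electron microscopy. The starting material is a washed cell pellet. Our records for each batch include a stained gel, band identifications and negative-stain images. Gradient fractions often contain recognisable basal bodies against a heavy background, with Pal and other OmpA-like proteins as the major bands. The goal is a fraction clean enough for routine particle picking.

1. Lyse in 1% dodecyl maltoside first. Lysozyme applied to intact cells may leave peptidoglycan fragments that bundle contaminants into large particles.
2. Clarify, then spin at 140,000 × g for 40 minutes to concentrate the exposed wall.
3. Resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA. Hold at 37 °C for 15 minutes to cut the tethers.
4. Pellet again before the gradient, leaving freed proteins in solution.
5. Compare gels against a portion given lysozyme first, because the evidence comes from just one other species.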